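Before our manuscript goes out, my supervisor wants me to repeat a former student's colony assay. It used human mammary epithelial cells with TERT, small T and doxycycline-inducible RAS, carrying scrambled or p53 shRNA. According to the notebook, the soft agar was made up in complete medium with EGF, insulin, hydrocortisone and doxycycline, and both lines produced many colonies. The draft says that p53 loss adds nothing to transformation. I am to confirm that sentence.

Simply copying the notebook could reproduce a false negative. The crowded scrambled wells may mean that constant supplementation let cells grow despite p53, leaving the hairpin little to add.

For my repeat, I will rinse uninduced cells in unsupplemented medium and plate them in 0.35% agar above a 0.6% base. Doxycycline goes into both layers and the overlay, while EGF, insulin and hydrocortisone stay out until day 3. From then on, I will feed equal volumes of complete medium with fresh doxycycline every two to three days, scoring at around three weeks. This should thin out the scrambled colonies far more than the knockdown colonies. The original schedule and uninduced wells will run beside it.

The timing was established with tamoxifen-activated RAS, and doxycycline may differ, so I will check induction and survival in deprived adherent cells. Persistently high controls would send me looking for serum or pituitary extract and trying longer deprivation. That sentence stays on hold, and any difference I find will be reported as following transient supplement withdrawal.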